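How often does "specific" just mean that nobody looked elsewhere? I've been reading about the synapsin promoter, which supposedly confines a delivered gene to neurons. In the newborn gerbil cochlea it can also label most inner hair cells, possibly because the local dose is high. Thin sections catch so few hair cells that this is easily missed.

Then there are the mice used as marrow recipients because they supposedly lack innate lymphoid cells. Their lungs keep a few immature ones that pass common marker tests and get credited to the donor. Both times, the selection rule admits a population that nobody had on the list.

Now for my own job.

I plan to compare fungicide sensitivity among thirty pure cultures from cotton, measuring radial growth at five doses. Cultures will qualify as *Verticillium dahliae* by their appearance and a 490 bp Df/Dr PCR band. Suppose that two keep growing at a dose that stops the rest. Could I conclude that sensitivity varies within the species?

My entry rule leans on a single marker, and whatever slips through such a rule lends its properties to the intended group. The band is my promoter, and other cotton fungi are my hair cells. As in the marrow recipients, a few intruders could supply the whole of a small, interesting population. I might report a difference between species as variation within one.

The reading can't tell me which intruder to expect, but *Gibellulopsis nigrescens* is known to share the host, the look and often the Df/Dr band. Why it amplifies is unexplained. So my positives are only presumptive. I'll sequence all thirty with ITS1/ITS4, align them with authenticated references for the ten *Verticillium* species and *G. nigrescens*, and build a bootstrapped tree. Only cultures that group with *V. dahliae*, and lack the 310 bp A1f/A1r band of *V. longisporum*, will enter the comparison.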